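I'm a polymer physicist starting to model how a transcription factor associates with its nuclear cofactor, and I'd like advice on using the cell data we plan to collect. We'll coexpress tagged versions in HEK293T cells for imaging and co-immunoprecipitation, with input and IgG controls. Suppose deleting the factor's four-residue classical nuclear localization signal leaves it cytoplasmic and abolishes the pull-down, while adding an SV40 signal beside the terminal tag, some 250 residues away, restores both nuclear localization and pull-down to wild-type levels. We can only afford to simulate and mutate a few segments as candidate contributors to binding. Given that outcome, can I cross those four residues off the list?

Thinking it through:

The rescue would show that the four residues are not required at their native position, and the simplest reading is that they only deliver the factor to the nucleus. Poor expression and nonspecific sticking to beads are covered by the input and IgG controls. Gross misfolding is unlikely because the rescued protein carries the same deletion.

Crossing them off requires something further, namely that the added signal restores transport and nothing else. A four-residue classical signal consists almost entirely of lysine and arginine, and the SV40 sequence, PKKKRKV, is another such cluster. The rescue therefore puts back nearly the same chemistry that was removed.

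Does a separation of 250 residues make that irrelevant? For a folded interface requiring precise geometry, it largely would. Transcription factors, however, often contain long disordered regions, and a flexible chain of that length typically spans only about ten nanometres. A basic patch at its end could still reach an acidic region on the cofactor, at a substantial effective concentration. If association depends on net charge or on several weak, interchangeable contacts, the SV40 signal could replace a real binding contribution. Nothing given excludes this, and a pull-down of overexpressed proteins could look normal despite imperfect replacement.

The useful comparison is thus between proteins with and without the basic patch when both have equal access to the cofactor. The planned constructs suffice. Immunopurify the wild-type, deleted and rescued factors separately, then compare their binding to a dilution series of cofactor at physiological salt. Equal binding would clear the segment, whereas weak binding by the deletion, restored by SV40, would point to a movable charge contribution that the model should include.

A pure transport role remains plausible, but charge substitution is too credible to dismiss. Keep the four residues on the list until the deletion binds normally without a replacement basic signal.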